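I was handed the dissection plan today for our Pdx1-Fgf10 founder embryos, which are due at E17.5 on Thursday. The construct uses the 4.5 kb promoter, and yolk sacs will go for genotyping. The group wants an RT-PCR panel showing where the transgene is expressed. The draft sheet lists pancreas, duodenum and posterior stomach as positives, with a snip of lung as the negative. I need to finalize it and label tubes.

Ordinarily I would trust the published domain, but that overlooks faint, brief Pdx1 activity in early lung. FGF10 seems to preserve those cells, making them a lasting source, although that mechanism is only inferred. I should expect malformed, expressing lungs in roughly half our founders, so lung moves to my list of expected sites. One snip could miss the only affected lobe. I will take all five lobes from each founder, label them separately, and divide each between transgene-specific RT-PCR and sections. Nontransgenic littermates will supply my negatives.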